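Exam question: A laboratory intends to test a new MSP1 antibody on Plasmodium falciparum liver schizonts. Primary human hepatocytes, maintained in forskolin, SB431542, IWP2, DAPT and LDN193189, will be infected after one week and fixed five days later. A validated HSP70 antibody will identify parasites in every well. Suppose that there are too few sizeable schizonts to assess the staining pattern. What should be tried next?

Model answer: A weak new antibody cannot explain the shortage, because parasites are located independently through HSP70. More relevant is the reuse of a multi-part treatment outside the purpose that justified it. Evidence for such a treatment applies to the outcome tested, and its net effect on anything else may differ from the effects of its parts.

This treatment is justified by hepatocyte differentiation. For reasons not yet understood, it yields schizonts no better than those in B27 medium, and probably fewer and smaller. Repeating the run unchanged could waste antibody and still leave it unassessed.

The laboratory should choose single additives by their effects on schizonts. Three of the five are beneficial alone, but neither individual benefit nor a differentiated host predicts the combined result. Using serum-free Williams' E with B27, it should try 0.5 µM IWP2, which increases size and MSP1, and separately 10 µM SB431542, which mainly increases counts and MSP1. Each should be supplied daily from the day after plating, resumed after inoculation, and compared with the base and cocktail on days five and seven.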